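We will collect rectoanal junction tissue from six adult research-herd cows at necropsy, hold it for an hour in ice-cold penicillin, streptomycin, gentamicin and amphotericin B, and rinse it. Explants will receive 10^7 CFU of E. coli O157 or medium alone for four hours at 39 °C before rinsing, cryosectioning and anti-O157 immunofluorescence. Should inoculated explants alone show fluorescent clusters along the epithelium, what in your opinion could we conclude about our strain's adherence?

The obvious reading is that your strain adheres to bovine rectoanal junction epithelium. Bacteria that remain along the surface after rinsing and sectioning are being held there, and the antibody identifies them as O157.

What could undo this is O157 from another source. Cattle carry it at this very site, and the antibody cannot distinguish a resident strain from yours. The antibiotic soak would not settle the matter, since an hour on ice may kill incompletely and dead bacteria can still stain. Stray bacteria could also be transferred during handling.

For either source to explain the result, however, it would have to appear in the inoculated explants while sparing the controls. Both sets come from the same cows and go through the same soak, rinses and staining, so resident O157 or general contamination should show up in both. Patchy carriage might mislead you in one pair of explants, but it is very unlikely to follow the inoculation across six animals. A few cells transferred on instruments would be negligible beside 10^7 CFU, and any spillover from inoculated to control tissue would weaken the contrast. The negative controls also argue against tissue autofluorescence or antibody binding to other resident bacteria.

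The straightforward reading therefore holds. You could conclude that your strain attaches to rectoanal junction epithelium from adult cattle within four hours at 39 °C under these explant conditions, firmly enough to withstand rinsing. The clusters are consistent with localised attachment or with microcolonies growing from attached cells. Report how many of the six cows showed this pattern, with representative inoculated and control sections from the same animal.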